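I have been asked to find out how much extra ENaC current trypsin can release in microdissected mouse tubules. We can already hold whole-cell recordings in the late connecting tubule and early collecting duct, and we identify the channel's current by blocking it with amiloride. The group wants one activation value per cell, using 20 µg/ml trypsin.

I can't wait for a plateau, because the response usually peaks within 3–5 minutes and then fades, while these cells also gain current spontaneously. I'll wash out and reapply amiloride every two minutes throughout, obtaining the amiloride-sensitive current, ΔI, for each cycle. With trypsin starting at zero, each cell gives R = ΔI(+3 min)/ΔI(−1 min). Separate cells get a mock exchange on the same schedule, and I'll subtract their mean R from each treated R. The timing comes from one laboratory, so I'll check the peak in pilots first.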